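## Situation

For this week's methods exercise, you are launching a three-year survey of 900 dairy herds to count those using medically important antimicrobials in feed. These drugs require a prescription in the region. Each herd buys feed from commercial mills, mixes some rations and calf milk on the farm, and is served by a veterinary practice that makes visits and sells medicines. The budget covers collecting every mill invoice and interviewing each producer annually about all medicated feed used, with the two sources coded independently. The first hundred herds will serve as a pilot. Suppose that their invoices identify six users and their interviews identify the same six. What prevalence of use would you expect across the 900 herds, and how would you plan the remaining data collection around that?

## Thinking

Six in a hundred would scale to 54 herds, with a sampling interval of roughly 2 to 13 percent. Perfect agreement tempts me to accept that and perhaps drop one source. First I should work out what each can see.

Could the coders have influenced each other? They worked independently, so I can drop that. Could producers be concealing use? All six with invoice evidence disclosed it, which argues against widespread concealment. The first hundred might be unrepresentative, but nothing given suggests a direction.

An invoice, though, records only what a mill sold. These farms also mix rations and calf milk, and their veterinarians sell medicines. A prescribed powder bought from the practice and stirred into milk never passes through a mill. The interview ought to catch it, since it covers all medicated feed. But that phrase also tells the producer what to recall, and it probably suggests a product bought ready medicated. Dosing a bucket of milk may be remembered as treating sick calves. Both sources could therefore omit the same route and agree perfectly.

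Does the pilot argue against this? The interviews found no user beyond the invoices. Either no other herd adds these drugs on the farm, or the question misses those that do, and I cannot tell which. The prescription requirement does not force sales through mills, but it does mean that the veterinary practices should hold a record.

So I expect about 6 percent for mill-supplied use, and I think total use is probably higher, possibly by a lot. I cannot honestly put a number on the excess, and I will not size or trim the survey around 54 users.

Before starting the other 800, I will obtain veterinary prescribing and sales records for the pilot herds, including all 94 apparent non-users. Because a sale may not reveal the route, I will also reinterview those producers about which medicines went into milk or home-mixed rations. If new users appear, both measures extend to all 900. If none do, I will continue with invoices and interviews as budgeted.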